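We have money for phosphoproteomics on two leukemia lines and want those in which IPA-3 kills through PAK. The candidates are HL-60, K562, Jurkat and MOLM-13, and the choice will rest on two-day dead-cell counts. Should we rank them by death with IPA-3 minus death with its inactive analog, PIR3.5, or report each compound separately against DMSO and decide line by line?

The usual ranking subtracts analog death, which assumes that the compounds share their side effects. They need not. In a simple additive picture:

IPA-3 death = baseline + PAK effect + IPA-3 side effects

PIR3.5 death = baseline + PIR3.5 side effects

The difference isolates PAK only if the side effects cancel. At 20 μM for 48 hours, PIR3.5 is mild in most leukemia lines but, for unknown reasons, kills about 90% of HL-60 cells, against about 30% for IPA-3. Subtraction gives minus 60 points and discards HL-60 without revealing its PAK dependence.

Death also depends on exposure, and equal doses give unequal cell-associated drug. Seed every line at 2×10^5 cells/ml and read IPA-3's own fluorescence by flow cytometry after one hour (405 nm excitation, 450 nm emission). Relative exposure is approximately (treated mean − untreated mean) / cell volume.

Take the second option, splitting one culture per line among all three treatments. Where PIR3.5 kills substantially, set it aside and keep the line as a candidate. Choose your two after testing an unrelated PAK inhibitor and genetic depletion.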